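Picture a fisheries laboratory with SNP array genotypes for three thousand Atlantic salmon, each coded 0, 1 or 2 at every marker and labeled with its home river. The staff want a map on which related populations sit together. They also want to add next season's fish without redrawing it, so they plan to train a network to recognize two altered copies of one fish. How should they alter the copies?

Most of you would hide some genotypes, since that tells no lies. Yet hiding alone can leave you with several times the error on new fish, and hiding more won't cure it. One untested explanation is that the exact genotypes left visible let the network recognize individuals without learning ancestry.

So change alleles, and don't mark the changes. For every copy in every batch, draw a probability uniformly between zero and 0.99. With that probability, turn each homozygote into a heterozygote, and each heterozygote into either homozygote by a coin toss. No salmon mutates like that, but realism isn't required. Afterward, mask at a separately drawn rate as a supplement, and one-hot encode four states, counting missing.

Train a small contrastive encoder, with other fish as negatives, to give three coordinates of unit length, and display that globe in an equal-area projection.

The evidence comes from strongly separated populations, and neighboring rivers may behave differently. Compare flipping, masking and both over several seeds, assigning withheld fish by their three nearest training neighbors.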